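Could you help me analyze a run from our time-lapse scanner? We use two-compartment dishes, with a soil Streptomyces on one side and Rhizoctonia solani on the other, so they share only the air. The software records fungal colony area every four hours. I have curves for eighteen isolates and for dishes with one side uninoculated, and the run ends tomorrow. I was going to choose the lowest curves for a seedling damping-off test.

Keep the dishes, because the scanner counts dead hyphae and living ones alike. Tomorrow, cut a same-sized fungal plug from the same spot in each and grow it on fresh medium, away from the vapors. Divide its new growth by that of control plugs. A ratio near zero suggests killing, while one near one means the effect was reversible. Choose on both this ratio and your curves, since the lowest curves may miss the killers. Before committing, add a second Rhizoctonia strain, whose susceptibility may differ, and a non-antagonistic Streptomyces to measure nonspecific slowing.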